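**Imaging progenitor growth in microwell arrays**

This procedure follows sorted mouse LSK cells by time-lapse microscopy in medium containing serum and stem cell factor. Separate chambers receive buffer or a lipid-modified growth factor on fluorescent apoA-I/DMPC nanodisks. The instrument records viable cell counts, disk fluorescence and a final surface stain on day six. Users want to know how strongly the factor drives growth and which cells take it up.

A quick comparison with buffer would attribute all extra growth to the factor and might mistake dim cells for poor uptake. Unloaded disks can themselves increase total and LSK numbers, and extra divisions dilute fluorescence.

1. Add separate empty-disk chambers. HDL's inhibitory action in vivo or with LDL does not predict its action alone here.
2. Match lipids, label, lipid and apoA-I dose, detergent and feeding, so that only cargo distinguishes the disk chambers.
3. Titrate empty disks through day six, because the evidence is sparse and microwells may behave differently.
4. Report viable totals and LSK numbers, calculated as total times LSK fraction, because percentages can mask expansion.
5. Divide empty by buffer for the carrier effect and loaded by empty for the factor's effect. Pair by independent experiment, since baselines vary.
6. Image uptake early and report signal per cell within each stained population, because growth changes both brightness and population makeup.
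7. Keep the empty chambers even if β-catenin staining is unchanged, since expansion can occur without detectable stabilization.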